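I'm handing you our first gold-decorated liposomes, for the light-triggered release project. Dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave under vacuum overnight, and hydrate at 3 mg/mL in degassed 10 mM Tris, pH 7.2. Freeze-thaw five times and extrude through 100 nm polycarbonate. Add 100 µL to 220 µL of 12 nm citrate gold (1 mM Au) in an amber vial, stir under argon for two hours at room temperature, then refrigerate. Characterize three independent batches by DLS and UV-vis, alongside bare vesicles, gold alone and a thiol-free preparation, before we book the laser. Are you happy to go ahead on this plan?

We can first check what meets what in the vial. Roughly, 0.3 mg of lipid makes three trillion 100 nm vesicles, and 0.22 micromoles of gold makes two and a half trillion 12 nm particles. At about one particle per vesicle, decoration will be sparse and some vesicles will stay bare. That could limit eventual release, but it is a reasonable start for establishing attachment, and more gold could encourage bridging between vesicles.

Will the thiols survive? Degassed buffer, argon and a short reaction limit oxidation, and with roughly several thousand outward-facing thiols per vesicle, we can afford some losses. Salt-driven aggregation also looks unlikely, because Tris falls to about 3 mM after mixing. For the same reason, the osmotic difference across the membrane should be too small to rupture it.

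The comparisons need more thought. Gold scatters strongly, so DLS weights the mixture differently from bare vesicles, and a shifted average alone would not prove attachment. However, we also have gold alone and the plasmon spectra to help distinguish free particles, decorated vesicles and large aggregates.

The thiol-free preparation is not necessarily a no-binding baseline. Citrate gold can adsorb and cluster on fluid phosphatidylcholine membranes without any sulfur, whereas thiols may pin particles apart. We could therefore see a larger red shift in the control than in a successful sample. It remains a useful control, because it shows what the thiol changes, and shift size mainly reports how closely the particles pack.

All of this assumes that the gold can reach the thiols, so what charge does each surface carry? Citrate gold is negative. DOPC is zwitterionic, but DPSH has a phosphate with no balancing positive group, so our vesicles will be negative too. In about 3 mM Tris, repulsion extends over several nanometres, whereas an Au–S bond needs contact. The low salt that keeps the gold dispersed is therefore likely to keep it off these vesicles, however many thiols survive. Adding salt would risk aggregating the colloid, so it is better to reverse the membrane's charge.

I would reformulate with cationic DOTAP, using DOPC:DOTAP:DPSH at about 65:25:10 by mass, and confirm a positive zeta potential before mixing as you describe. The thiol-free preparation gets the same DOTAP content, since charge alone can bind gold.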